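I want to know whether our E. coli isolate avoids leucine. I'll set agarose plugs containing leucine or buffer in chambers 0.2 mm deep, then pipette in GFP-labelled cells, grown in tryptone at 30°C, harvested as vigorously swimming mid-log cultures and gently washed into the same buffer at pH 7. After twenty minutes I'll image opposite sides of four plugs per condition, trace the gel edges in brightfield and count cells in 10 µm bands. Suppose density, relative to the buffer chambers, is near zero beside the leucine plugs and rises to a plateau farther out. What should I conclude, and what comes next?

A cleared zone is what avoidance should produce, and the timing fits. Leucine diffuses at roughly 700 µm² per second, so in twenty minutes it spreads a little over a millimetre. Cells swimming at 20 µm per second need a net drift of only 1 µm per second to retreat that far. A zone even a few hundred micrometres wide would span dozens of my bands. The displaced cells could be spread thinly or lie beyond the field, so a plateau without an obvious ridge doesn't trouble me.

Could the plug simply exclude cells? An agarose skirt in a chamber this shallow might extend a hundred micrometres or so, but I am tracing the actual edge, and buffer plugs should have the same geometry. Filling currents and oxygen gradients should also be shared, and a chance flow would hardly clear opposite sides of four plugs.

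Growth differences cannot plausibly empty a region in twenty minutes in buffer. If leucine slowed or paralysed the cells, they would remain visible and tend to collect near the plug, which is the opposite of this pattern. Loss of fluorescence is also unlikely, since leucine is essentially neutral at pH 7 and should not acidify cells enough to extinguish GFP. None of these alternatives comes close to explaining near-zero density specifically beside leucine.

I'll run the assay as planned and, if this profile recurs across plugs, conclude with good confidence that the isolate avoids leucine at the loaded concentration. I'll report the distance to half-plateau density, averaging the two sides so that each plug counts once. The next experiment is the same assay across a leucine dilution series, to find where avoidance fades.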